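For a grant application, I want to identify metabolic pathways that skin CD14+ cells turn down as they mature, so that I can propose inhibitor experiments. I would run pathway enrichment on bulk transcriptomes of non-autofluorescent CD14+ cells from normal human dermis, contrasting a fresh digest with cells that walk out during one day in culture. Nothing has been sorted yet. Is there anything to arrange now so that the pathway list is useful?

Put CD1c in your sort panel. Walk-out cells can be nearly all the CD1c+ dendritic-like subset, so a pathway that seems switched off may belong to CD1c− macrophage-like cells that never left. Labs get conflicting results on this, and direct evidence is limited, so count both subsets in your starting dermis, your walk-outs (attached cells too) and the dermis afterwards. Meanwhile, collect CD14+CD1c+ cells from each preparation and store the negatives. Base the grant on that matched contrast, unless many CD1c− cells also exit, in which case run enrichment for each subset.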